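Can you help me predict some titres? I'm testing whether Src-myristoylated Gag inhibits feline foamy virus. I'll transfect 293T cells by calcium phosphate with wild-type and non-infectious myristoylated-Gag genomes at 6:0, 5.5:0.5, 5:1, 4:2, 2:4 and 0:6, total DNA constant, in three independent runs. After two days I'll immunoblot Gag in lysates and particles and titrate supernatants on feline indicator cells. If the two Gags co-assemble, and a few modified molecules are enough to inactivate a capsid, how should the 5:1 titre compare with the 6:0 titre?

I'll first work out what dilution alone would do. At 5:1, five-sixths of the DNA is wild type, so an inert partner would leave roughly 83% of the titre, or somewhat less if defective genomes compete for packaging.

With co-assembly, about one Gag in six is modified, assuming similar expression. A capsid contains hundreds of Gag molecules, so it would typically carry dozens or more modified copies. If a few suffice to inactivate it, essentially no capsid drawn from that mixed pool escapes.

What could weaken that prediction? I wonder about cells that express only wild-type plasmid. Calcium phosphate precipitates deliver many copies together, so most producing cells should express both. As a rough illustration, with ten active plasmids per cell, about 16% of cells would have no mutant copy; with twenty, about 3% would. Those cells could set a floor under the titre, but erasing the inhibition would require only one or two active copies per cell, which is unlikely.

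I also consider poor expression of the modified Gag. It would have to fall to around a percent of the pool or less for many capsids to escape, a large defect that the 0:6 lysate should reveal.

Under your assumptions, I expect the 5:1 titre to be far below the 6:0 titre, roughly ten- to a hundredfold lower and possibly more, with the exact residue depending on co-transfection. The 5.5:0.5 mixture should already show a disproportionate fall. If particle-associated Gag stays similar while titre collapses, that supports inactive mixed particles; if it also falls, impaired release contributes.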